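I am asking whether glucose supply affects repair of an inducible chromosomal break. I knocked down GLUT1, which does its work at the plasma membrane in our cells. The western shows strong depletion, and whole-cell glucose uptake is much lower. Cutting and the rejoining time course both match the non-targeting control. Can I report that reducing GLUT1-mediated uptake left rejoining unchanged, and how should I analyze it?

Westerns and uptake assays sum over whole cells. That can mislead when a protein works at the break itself, where a few surviving molecules may suffice. GLUT1 works at the membrane, so your uptake assay already measures the relevant function, and there is no reason to measure its occupancy at the cut.

Proceed as planned. At each time, divide the intact signal regained by the signal lost on cutting. Compare groups across independent transfections, with confidence intervals, and report no detectable change in rejoining at your measured reduction in uptake.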